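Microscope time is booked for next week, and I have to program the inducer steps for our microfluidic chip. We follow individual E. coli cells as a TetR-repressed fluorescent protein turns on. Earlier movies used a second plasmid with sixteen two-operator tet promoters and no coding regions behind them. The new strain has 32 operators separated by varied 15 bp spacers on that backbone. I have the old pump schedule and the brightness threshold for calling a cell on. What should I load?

Reusing everything is tempting, since sixteen times two is 32. But the operators have lost their promoter surroundings, and bare, spaced operators soak up TetR more effectively. The missing coding regions did not make the old array equivalent to a bare one.

I therefore expect brighter uninduced cells, a smaller on/off ratio and activation at lower concentrations. My old first step could already exceed the midpoint, and the old threshold could score leak as activation.

I will begin with an inducer-free baseline, then add several twofold steps below the previous lowest dose, letting fluorescence settle at each. The old strain, new strain and empty-backbone control will get parallel channels, with thresholds set from their own baselines. I will compare midpoints, leak, fold induction and cell-to-cell spread, which repressor decoys tend to widen.

The ranking rests on limited evidence and does not tell me the size of the shift, so I will run a pilot titration this week. If the new curve is nearly flat, I will assign no midpoint and switch to fewer operators.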